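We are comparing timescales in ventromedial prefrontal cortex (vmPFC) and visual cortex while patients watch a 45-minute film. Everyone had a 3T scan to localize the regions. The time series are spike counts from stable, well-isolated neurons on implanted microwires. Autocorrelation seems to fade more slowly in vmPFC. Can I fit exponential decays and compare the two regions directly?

Yes. Long vmPFC timescales are suspect when they come from smoothed BOLD images, where poor signal near the sinuses can resemble slow activity. Even there the evidence is inconsistent, and you would check by plotting decay against temporal signal-to-noise ratio. Your time series are spikes, so MRI dropout cannot affect them and needs no adjustment.

Fit each neuron's autocorrelation at nonzero lags with a·exp(−t/τ) + c, using identical bins and lag ranges. Take the median τ per region and patient, then compare the regions within patients.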